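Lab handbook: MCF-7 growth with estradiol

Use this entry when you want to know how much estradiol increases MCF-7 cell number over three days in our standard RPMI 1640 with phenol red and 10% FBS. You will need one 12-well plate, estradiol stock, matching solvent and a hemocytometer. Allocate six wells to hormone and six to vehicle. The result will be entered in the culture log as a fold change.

1. Seed 10,000 cells/mL and wait one day for attachment.
2. Replace all the medium with fresh medium containing 1.1 nM estradiol or vehicle, and **repeat daily**. The cells release something that blunts their estradiol response in unchanged medium, which can be mistaken for saturation by serum estrogen. Topping up hormone does not help.
3. Change vehicle wells on the identical schedule, because replacement itself slows control growth.
4. Count three days after the first treatment, and log the mean estradiol count divided by the mean vehicle count.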